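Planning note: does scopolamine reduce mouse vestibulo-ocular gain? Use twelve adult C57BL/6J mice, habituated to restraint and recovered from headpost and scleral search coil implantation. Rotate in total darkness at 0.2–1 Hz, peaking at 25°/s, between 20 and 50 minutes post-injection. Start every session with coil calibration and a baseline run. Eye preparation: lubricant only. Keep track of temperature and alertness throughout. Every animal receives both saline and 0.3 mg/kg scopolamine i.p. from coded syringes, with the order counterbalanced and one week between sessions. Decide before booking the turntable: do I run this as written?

Scopolamine dilates the pupil and reduces tear production, and either effect could masquerade as a change in gain if eye position came from a camera tracking the pupil. Here it comes from a scleral coil, whose signal depends on the orientation of the eye in a magnetic field, so pupil size does not enter the measurement. Lubricant covers the drying, and there is no miotic drop to interact with the drug. Total darkness also prevents blur or glare from altering a visual contribution to the response.

A more plausible route to a misleading result is a change in the animal's general state. Vestibulo-ocular gain falls with drowsiness, can shift with body temperature, and may drift during restraint. However, the mice are habituated, temperature and alertness are followed throughout, and the saline session exposes each animal to the same handling and elapsed time. A systemic injection cannot reveal where the drug acts, but the question is only whether it reduces gain.

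Changes between sessions could also matter, because tissue around a coil can alter eye mobility and repeated rotation can habituate the reflex. Fresh calibration and a baseline on each day account for such shifts, while counterbalancing keeps them from lining up with treatment. A week is ample for clearance of scopolamine, and coded syringes limit bias in handling, even if the dilated pupils sometimes give the treatment away. The measurement itself leaves little to the operator's judgement.

That leaves the risk of missing a real effect. The dose is centrally active in mice, and 20 to 50 minutes after intraperitoneal injection is a sensible window. The stimulus should evoke measurable responses across the range, with room for gain to fall. Twelve animals serving as their own controls give a reasonable chance of detecting a moderate reduction, although a null result would apply only to this dose and these frequencies. None of these concerns calls for a change, so book the turntable and run it as written.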